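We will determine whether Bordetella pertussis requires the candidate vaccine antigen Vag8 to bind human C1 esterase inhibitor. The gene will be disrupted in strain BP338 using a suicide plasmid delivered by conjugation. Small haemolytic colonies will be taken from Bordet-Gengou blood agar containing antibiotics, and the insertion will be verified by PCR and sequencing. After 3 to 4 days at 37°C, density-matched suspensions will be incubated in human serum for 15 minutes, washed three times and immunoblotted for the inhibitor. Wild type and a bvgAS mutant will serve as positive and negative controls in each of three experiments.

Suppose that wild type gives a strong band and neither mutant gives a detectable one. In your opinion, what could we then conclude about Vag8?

I'll follow the inhibitor from serum to blot. It has to attach to the bacteria, survive three washes and remain detectable in the pellet. The strong wild-type band shows that all of this works, and matched densities make a shortage of cells an unlikely reason for a missing band.

Could the vag8 clone have lost binding because BvgAS spontaneously switched off? That would remove many surface proteins and mimic the negative control. However, the colonies are chosen for being small and haemolytic, and haemolysis depends on Bvg-activated adenylate cyclase toxin. Phase variants are typically larger and non-haemolytic. They would have to almost completely take over during subsequent growth to erase the band, which is unlikely in a few days on this medium at 37°C.

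I also wonder whether the inserted plasmid affects a neighbouring gene. Sequencing wouldn't exclude that, but the neighbour would itself have to be essential for binding, whereas Vag8 is a surface autotransporter well placed to capture a serum protein. Complementation would close that small gap.

I would conclude that BP338 requires Vag8 for detectable C1 inhibitor binding under these conditions, consistent with the loss of binding when BvgAS is absent. Vag8 is probably the binding partner, although showing direct contact would take purified proteins.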